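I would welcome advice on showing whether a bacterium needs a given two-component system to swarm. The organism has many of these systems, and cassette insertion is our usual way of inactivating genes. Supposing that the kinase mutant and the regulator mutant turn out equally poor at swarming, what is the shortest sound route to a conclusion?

The first instinct is to put each gene back and accept rescue as proof. That supports only the claim that disrupting each gene impairs swarming. A single knockout can also strand the partner protein, and rescue undoes both changes at once. In at least one Burkholderia system, the singles are impaired while the double swarms well, so treat that as a risk for yours.

Make the double mutant now. Assay two separately derived isolates together with the parent and both singles, and read the plates before they are overgrown. Count the double as normal only if its confidence interval excludes a meaningful defect specified beforehand. If it is defective, restore both genes under selection, alongside a vector control.

Should only the singles fail, the stranded protein may be responsible, but so may the cassette. See whether each gene alone recreates the defect in the double before assigning blame.

Claim a requirement if the double is defective and rescued, and dispensability under your conditions if it is normal. If you cannot make it, report just the individual disruptions.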